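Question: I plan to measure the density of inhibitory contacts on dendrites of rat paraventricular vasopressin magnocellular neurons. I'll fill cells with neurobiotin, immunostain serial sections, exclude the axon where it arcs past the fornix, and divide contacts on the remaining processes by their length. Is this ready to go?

Best answer: Your denominator is whatever survives a single exclusion. Removing one unwanted item purifies a sample only if there was just one, and otherwise the measurement averages over a mixture.

These neurons can have several axon-like processes leaving the soma or proximal dendrites, and some run among the dendrites. If they carry fewer contacts, including them will make dendritic inhibition look sparser than it is.

Establish each process's identity from its whole course before scoring it. Follow them all through the series, looking past myelinated tracts, where label can disappear and return. Exclude every main axon (there may be two) and its collaterals. Also exclude independent processes that contain vesicular glutamate transporter 2, run far at constant diameter or branch extensively into thin beaded strings. List those classes separately. Beads alone don't decide the matter, so keep short beaded offshoots as an ambiguous group and calculate density with and without them.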